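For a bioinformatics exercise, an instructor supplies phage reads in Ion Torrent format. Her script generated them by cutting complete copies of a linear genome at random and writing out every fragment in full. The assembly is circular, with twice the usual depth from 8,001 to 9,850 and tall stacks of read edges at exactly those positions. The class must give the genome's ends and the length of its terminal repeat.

Begin with N copies of a genome that carries the same sequence at both ends. Unique positions occur N times and repeat positions occur 2N times. Once the assembler merges the repeats, the contig closes into a circle with one region of doubled depth.

If each bond is cut with a small probability p, an ordinary position begins about pN fragments. The first base of the genome begins N fragments, because every copy starts there. The same argument holds for fragments finishing at the last base. Two tall stacks should therefore flank the doubled region.

These stacks mark the termini provided that terminal DNA reaches the reads. Real Ion Torrent fragment libraries can violate that condition, moving a stack and its coverage step inward together by roughly 75 bp. Their ends need confirmation by run-off Sanger sequencing.

Here, however, a script kept every fragment in full, so nothing could be lost. The class can read the answer directly. The termini are 8,001 and 9,850, and the repeat measures 9,850 − 8,001 + 1 = 1,850 bp.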